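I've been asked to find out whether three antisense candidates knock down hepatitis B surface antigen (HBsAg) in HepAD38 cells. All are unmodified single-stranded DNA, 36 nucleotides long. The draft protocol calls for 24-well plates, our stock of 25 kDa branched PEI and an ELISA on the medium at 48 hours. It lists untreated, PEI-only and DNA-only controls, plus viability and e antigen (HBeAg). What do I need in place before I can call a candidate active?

The carrier is my biggest decision. In this line, branched PEI complexed with unmodified DNA of 30–40 nucleotides takes about half off the HBsAg reading even when the DNA targets nothing. Under the draft protocol, three useless candidates could all look active.

Would the listed controls warn me? They wouldn't. The drop needs PEI and short DNA together, so either ingredient alone reads like untreated cells. PEI with a plasmid would read normally too. Viability, HBeAg and viral RNA also hold steady under these complexes, so healthy cells with a selective fall in HBsAg would prove nothing about my sequences. The complexes might disturb particle assembly or release, or they might mask the antigen in the ELISA, but I can plan the work without settling that.

First, I'll replace PEI with X-tremeGENE 9, which delivers short single-stranded DNA to these cells without lowering HBsAg. One-step DNA Transfecter would also do.

Second, I'll order a non-targeting control that is also single-stranded, unmodified and 36 nucleotides long.

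Third, I'll transfect the candidates and that control in parallel replicate wells, all at one dose and one ratio to carrier, beside wells given carrier alone.

Fourth, I'll collect medium at 48 hours and compare the non-targeting wells with the carrier-only wells. A drop there would reveal a component unrelated to sequence.

Fifth, I'll divide each candidate's HBsAg by the non-targeting value and subtract the result from one to get its fractional knockdown.

What if I'm told we have to use PEI? Simply cutting the dose may not help, because suppression by a simple repeat of this size is roughly flat across doses. I would try the matched non-targeting PEI complex first as my baseline, expecting it to read about half as high as PEI alone. Nothing in this project ties us to PEI, though, so the new carrier and the control strand go on today's order.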